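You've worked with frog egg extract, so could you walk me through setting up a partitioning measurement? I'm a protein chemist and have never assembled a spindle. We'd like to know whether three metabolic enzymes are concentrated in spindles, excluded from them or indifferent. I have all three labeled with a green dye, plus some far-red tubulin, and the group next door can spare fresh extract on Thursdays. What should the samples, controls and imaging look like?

I haven't worked at a bench myself, but the standard approach suits this well: assemble spindles around sperm nuclei, add one enzyme per reaction, and compare its spindle-to-cytoplasm ratio with an inert protein's.

Ask your neighbors for CSF extract, which is arrested in metaphase, plus demembranated sperm nuclei and a demonstration. Keep extract on ice, use cut tips, never vortex, and keep additions below about 10% of the volume.

For each reaction, combine 20 µl extract, a few hundred nuclei per µl and about 0.3 µM labeled tubulin. Incubate at 18 to 20°C and expect spindles in 45 to 60 minutes. If few are bipolar, cycle the extract: add 0.4 mM calcium chloride, wait about 80 minutes, then add an equal volume of CSF extract and wait another hour.

Remove free dye from the enzymes, check their activity and spin out aggregates. Add them at 100 to 500 nM at least 15 minutes before imaging. Run parallel tubes with an inert protein carrying the same dye, such as nonimmune IgG for a 150 kDa enzyme, and with tubulin alone for background and bleed-through. Labeled TPX2 makes a good positive control. If you have a red channel, include 70 kDa dextran as an internal reference, because spindles exclude organelles and can look enriched for anything soluble.

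Put about 5 µl under a 22 mm coverslip, seal with VALAP and image promptly by confocal at 40x or 60x. Choose spindles in the tubulin channel and focus through their middles, away from protein stuck to the glass. Collect 15 to 20 per condition on each of three Thursdays, treating extracts as replicates.

Mask on tubulin, omit chromosomes, and divide background-subtracted green intensity by that in a surrounding ring. An enzyme consistently above the inert control is concentrated, one below is excluded, and one matching it is indifferent. Confirm small differences with another dye, and spend the first Thursday just getting good spindles.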